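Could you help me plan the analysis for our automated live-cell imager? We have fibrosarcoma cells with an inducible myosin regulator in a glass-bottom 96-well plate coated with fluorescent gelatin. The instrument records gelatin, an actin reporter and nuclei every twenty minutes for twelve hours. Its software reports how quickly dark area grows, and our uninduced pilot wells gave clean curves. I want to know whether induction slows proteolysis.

Watch the raw movies of induced wells before accepting any rates. Changing myosin activity may make cells peel away gelatin that survived your pilot, and the software would count that as proteolysis, masking a slowdown.

With well labels hidden, mark sharp gaps that open as bright material bunches alongside. Exclude both from background estimation and thresholding, calculate digestion per nucleus in the remaining regions, and plot torn area separately. Call inseparable wells unquantifiable. Because appearance is not proof, include GM6001 wells, where digestion should fade and peeling should continue.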